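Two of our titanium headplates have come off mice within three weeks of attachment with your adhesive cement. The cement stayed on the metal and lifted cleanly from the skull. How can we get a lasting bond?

A clean lift points to skull preparation, most likely leftover periosteum or moisture. Scrape the whole bonding area, stop any bleeding, rinse with saline and dry thoroughly. Lightly score the bone, avoiding sutures. If your cement specifies an etchant or primer, apply it for the instructed time, rinsing and drying as directed.

Apply fresh cement while it is still runny, cover as much bare bone as possible, and keep tissue glue to the skin edges. Let it cure undisturbed, and allow about a week before head fixation.

If the bone under the failed plates was soft or discolored, ask your vet about infection, and check for drilling heat. If it was healthy and plates still lift, replace any old catalyst and add one or two anchor screws.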